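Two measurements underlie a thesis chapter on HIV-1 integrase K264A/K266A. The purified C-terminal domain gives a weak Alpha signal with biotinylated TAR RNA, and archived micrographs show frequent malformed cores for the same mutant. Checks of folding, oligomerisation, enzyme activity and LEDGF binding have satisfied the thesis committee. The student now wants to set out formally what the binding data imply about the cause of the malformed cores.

Start with the signal. Below saturation, it is approximately background plus a scale factor times the amount of complex. Subtracting background and dividing by wild type cancels both nuisance terms:

R = (mutant − background)/(wild type − background).

A substitution changes a surface, so every partner of that surface has its own R. These residues also bind INI1/SMARCB1. Core shape could therefore depend on R(RNA), R(INI1) or both. Folding, catalysis and binding of LEDGF at another site determine neither quantity.

It follows that isolating RNA's contribution requires low R(RNA) with R(INI1) near 1. Measure both in parallel, using the GST-tagged domain with TAR and with His-SUMO-INI1 183–304. Use about 100 mM NaCl, since high salt preferentially weakens RNA binding. Judge "near 1" against replicate variation and W235F, which retains both interactions, and include W235E, which loses both.

For K264A/K266A, expect the two ratios to fall together, as they do for R269A/K273A. Confirm by full-length pull-down, because its INI1 defect is established only for the isolated domain. When both fall, either explanation predicts the same micrographs. The chapter can then implicate the shared surface, but cannot single out RNA.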